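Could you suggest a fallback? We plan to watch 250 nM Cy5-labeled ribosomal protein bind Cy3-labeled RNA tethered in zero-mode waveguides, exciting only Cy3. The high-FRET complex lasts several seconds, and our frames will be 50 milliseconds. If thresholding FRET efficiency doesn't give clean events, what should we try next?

Most people would suspect the camera speed, but your events will span dozens of frames. I'd look at how much supposedly passive surface your probe touches, since many feeble attractions can hold a molecule where it has no target. Antibody fragments carrying aromatic groups bind bare lipid vesicles in this way, probably through exposed greasy patches.

Your equivalent of the vesicle is the waveguide surface, and protein lodged there makes vacant RNA look occupied.

It raises the acceptor signal, A, even when you excite only Cy3, while leaving the donor signal, D, unchanged. Efficiency therefore reports false binding, so demand a donor drop. Discard donor blinks and bleached stretches, estimate the unbound level D0 from the median of each molecule's upper donor plateau, and compute A × (D − D0)². Choose a separate threshold for each trace, between its baseline and the events with opposing donor and acceptor steps.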